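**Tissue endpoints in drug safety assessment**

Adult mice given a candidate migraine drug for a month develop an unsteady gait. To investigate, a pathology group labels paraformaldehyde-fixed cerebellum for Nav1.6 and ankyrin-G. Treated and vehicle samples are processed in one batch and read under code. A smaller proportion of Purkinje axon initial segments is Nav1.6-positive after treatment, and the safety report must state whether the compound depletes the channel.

The finding should be recorded as unconfirmed until the staining is repeated under better conditions. Low antibody signal and probable epitope masking by paraformaldehyde produce false negatives, whose frequency may differ between groups. Batching and coding cannot remove this bias. Even a conclusion of partial depletion is unsafe, because improved detection may abolish the difference.

Additional animals are perfused with PBS and then a pH 5.0 mixture of 3% glyoxal, 0.75% acetic acid and 20% ethanol, followed by overnight postfixation. Cryosections are labeled for Kv1.2 and with a Nav1.6 antibody optimized on vehicle tissue. Kv1.2 reveals the pinceau enclosing each Purkinje initial segment, whereas abundant ankyrin-G in the granule layer confuses identification. Once pinceaux are confirmed in both groups, each animal is scored as 100 × Nav1.6-positive segments / Kv1.2-identified segments. Vehicle values should approach 100% before groups are compared.

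Glyoxal does not rescue every antibody, and its separate benefit remains uncertain, although varying only the fixative can test it. If the fractions prove equal, recordings are still needed to exclude reduced sodium current.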